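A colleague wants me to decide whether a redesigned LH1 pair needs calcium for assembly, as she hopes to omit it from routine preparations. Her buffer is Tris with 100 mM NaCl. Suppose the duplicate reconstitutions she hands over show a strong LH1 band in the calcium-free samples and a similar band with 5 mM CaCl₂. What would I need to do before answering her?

I should read the calcium-free spectra first, because assembly there settles whether calcium is required. In this supposed case, both duplicates have a strong LH1 band.

The misleading case is an empty calcium-free spectrum in a salty buffer. A poor assembler, such as the Rhodobacter sphaeroides chimera with Thermochromatium tepidum tails, can show nothing without calcium around 0.06 M ionic strength despite forming some complex around 0.02 M. Faced with an empty spectrum, I would repeat the work in unsalted, phosphate-free buffer before interpreting it.

Her buffer is above 0.1 M, and the pair assembles well anyway. That evidence comes from the redesigned pair itself, so I am not borrowing reassurance from wild type. There is no apparent calcium requirement for a low-salt repeat to overturn.

I would do the ordinary baseline subtraction, compare band positions and areas, and state the buffer alongside the result. Then I would tell her that calcium is dispensable for assembly under these conditions, and that she can omit it and keep her buffer.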